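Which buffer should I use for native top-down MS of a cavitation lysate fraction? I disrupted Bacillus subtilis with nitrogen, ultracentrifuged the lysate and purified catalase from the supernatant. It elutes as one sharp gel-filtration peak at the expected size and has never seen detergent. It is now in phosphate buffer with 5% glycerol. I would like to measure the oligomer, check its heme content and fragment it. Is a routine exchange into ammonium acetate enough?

Best answer: Routine exchange removes glycerol, which is a drawback when you are spraying cell-derived membrane vesicles. Those are protein-dense and aggregate easily, and 5% glycerol helps keep them spraying while adding enough charge to release complexes from the lipid. Your catalase came from the supernatant, though, so there is no bilayer to stabilize or escape. Exchange it into about 200 mM ammonium acetate as usual, and leave out glycerol and other superchargers. Use gentle source conditions to measure the heme-bound oligomer, then isolate a charge state for fragmentation.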